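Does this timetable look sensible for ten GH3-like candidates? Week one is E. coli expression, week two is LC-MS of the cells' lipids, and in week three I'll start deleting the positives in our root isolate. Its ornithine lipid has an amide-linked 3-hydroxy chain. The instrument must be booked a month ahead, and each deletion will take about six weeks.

Best answer: Everything downstream hangs on one filter, which assumes that a substitute organism stocks what your enzymes consume. Where that assumption fails, capable enzymes are filtered out along with the duds.

Here the doubtful stock is free fatty acid. A functional GH3-like enzyme can give no detectable lipid in living E. coli, perhaps because so little is available. You could reach week three with nothing to delete and another month to wait for the instrument.

Spend your booking on lysate reactions. Incubate each crude extract for 30–60 minutes at 30°C and pH 8, with ornithine, 5–10 mM ATP, 10 mM MgCl₂ and free fatty acid sonicated with Triton X-100. Schedule two acids per extract, palmitate and your expected hydroxy acid, because the hydroxylated one can give a far smaller signal, at least with the one enzyme behind this advice. Including the empty vector, that makes 22 samples, each pooled from several reactions. Reserve extra slots for omitting ATP, magnesium and fatty acid, and start deletions on the hits that need all three.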